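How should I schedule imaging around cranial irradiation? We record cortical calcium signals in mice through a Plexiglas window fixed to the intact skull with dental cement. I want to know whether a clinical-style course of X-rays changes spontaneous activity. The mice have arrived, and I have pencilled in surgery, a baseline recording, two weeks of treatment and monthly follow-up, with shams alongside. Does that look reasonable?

Move surgery to after the last fraction. X-rays can degrade an implanted Plexiglas and cement window, making activity look weaker. Neither the baseline nor the shams control for this, because both use unirradiated windows.

Drop the baseline and randomize age-matched mice to radiation or sham anesthesia. Finish treatment, implant both groups, and compare them at equal animal and window ages.

Evidence for the damage is thin, and its size is unknown. If you must keep a baseline, first show in living mice that irradiated and sham windows stay optically equivalent throughout follow-up.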